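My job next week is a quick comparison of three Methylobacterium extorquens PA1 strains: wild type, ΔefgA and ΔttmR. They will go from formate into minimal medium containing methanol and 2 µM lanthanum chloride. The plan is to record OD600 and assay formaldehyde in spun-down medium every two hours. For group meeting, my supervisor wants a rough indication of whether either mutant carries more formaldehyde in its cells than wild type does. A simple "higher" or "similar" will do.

I'm being asked to infer the inside from the outside, so I should remember where that goes wrong. When these strains switch to methanol without lanthanides, both mutants put excess formaldehyde into the medium, yet only ΔefgA has a raised internal pool. In that medium I'd misclassify ΔttmR unless I lysed the cells.

Our recipe contains 2 µM lanthanum, though. At that concentration the supernatant qualitatively follows the internal pools of these very mutants, and ΔttmR shows no clear excess release. A qualitative answer is all my supervisor wants, so bead-beating would add work that this question doesn't need.

I'll make one batch of medium for all three strains and treat their precultures alike. At each time point, 50 µL of cleared medium gets 50 µL of 34 mM Purpald for 20 minutes, followed by 33 mM periodate. Absorbance at 550 nm, read against standards handled the same way, gives the concentration. I'll overlay the three supernatant curves and call each mutant higher than or similar to wild type from those.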